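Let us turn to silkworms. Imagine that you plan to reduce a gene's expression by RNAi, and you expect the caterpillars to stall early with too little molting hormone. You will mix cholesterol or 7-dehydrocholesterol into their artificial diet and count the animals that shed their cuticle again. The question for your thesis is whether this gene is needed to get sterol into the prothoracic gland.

Follow those caterpillars through several molts, and measure each sterol against a group given the hormone itself. Include a solvent group as well, and record body size along with the last instar each animal attains.

My reason comes from Drosophila. When RNAi weakens the fly's ecdysone pathway broadly, either of these sterols gets most larvae into a small second instar, whereas ecdysone efficiently gets them into the third. A few manage the first molt with no help at all. The likely explanation is that surviving enzyme activity turns the extra substrate into just enough hormone for one molt. Stop counting there, and you may blame sterol delivery wrongly.

Silkworms need not behave identically, so take this as a reason to check. First establish a hormone treatment that works in your animals. Then choose a stage that it reaches efficiently and solvent rarely does, and ask how much of that gain each sterol reproduces. Leave the defect unassigned if you get only one undersized molt, and pursue sterol delivery if cholesterol restores normal development.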